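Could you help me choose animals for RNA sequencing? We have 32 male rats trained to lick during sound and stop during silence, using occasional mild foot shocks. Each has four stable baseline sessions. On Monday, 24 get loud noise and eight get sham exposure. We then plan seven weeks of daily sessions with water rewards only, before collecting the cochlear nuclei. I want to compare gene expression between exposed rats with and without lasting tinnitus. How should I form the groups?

First change the follow-up: keep the training shocks on for every rat, including shams. Without them, suppression fades and even rats without tinnitus pass their baseline cutoff, so you would sequence mislabeled groups. Tinnitus-like licking can survive limited punishment.

1. Retain each rat's lowest one-second shock that breaks spout contact, typically 0.25–0.75 mA.
2. Shock at most half of silent licks, sparing the first two seconds. Allow two shocks per preceding sound band and ten per session at most. If this differs from your training schedule, repeat baseline before exposure.
3. Calculate licks per silent trial by preceding band, dropping lick-free runs that start on a sound trial. Use the upper limit of the four baselines as the cutoff.
4. Label rats positive if at least one band consistently exceeds it through weeks five to seven. Earlier labels would include nearly every exposed rat.
5. Compare these with consistently negative exposed rats, after confirming stable shams, unchanged licking during sound, and similar hearing thresholds in both sequencing groups.

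Report the genes as associated with tinnitus-like behavior. The percept is unverified, and some negative rats may have relearned to stop.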